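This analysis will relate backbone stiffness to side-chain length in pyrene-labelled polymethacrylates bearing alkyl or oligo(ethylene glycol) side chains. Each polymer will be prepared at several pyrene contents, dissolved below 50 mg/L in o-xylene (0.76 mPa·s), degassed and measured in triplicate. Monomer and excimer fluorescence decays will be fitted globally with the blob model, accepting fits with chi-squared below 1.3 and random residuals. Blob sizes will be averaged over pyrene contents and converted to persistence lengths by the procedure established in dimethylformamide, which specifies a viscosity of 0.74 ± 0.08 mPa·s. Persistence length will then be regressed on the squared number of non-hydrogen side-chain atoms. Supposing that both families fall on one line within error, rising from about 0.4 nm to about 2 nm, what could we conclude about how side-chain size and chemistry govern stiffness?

The conversion from blob size to persistence length was established for pyrene-labelled polymethacrylates in dimethylformamide. It relies on isolated, solvated chains and on an excited pyrene exploring a known volume during its lifetime. That volume depends on the linker, the lifetime and the viscosity. Here the backbone is of the same type, 0.76 mPa·s lies well within the specified range, degassing preserves a long lifetime, and concentrations below 50 mg/L make encounters between chains negligible.

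Matching viscosity does not match polarity, so o-xylene could change pyrene encounters or chain conformation. However, the unquenched lifetime should be broadly similar, and diffusive reach varies at most roughly with its square root, so a 20% change would alter that reach by about 10%. Such a shift, or a modest change in excimer formation per encounter, would affect both families similarly. It could move the absolute values but could hardly generate a fivefold trend.

A more serious possibility is selective collapse or association of the oligo(ethylene glycol) polymers, which would increase encounters and mimic flexibility. Aromatic solvents generally solvate both alkyl methacrylates and short methyl-capped glycol chains adequately, however. Blob size also probes short stretches of backbone, which respond less to solvent quality than the whole coil does. For a large artefact to produce one common line, it would have to cancel a real chemical difference across the range of side-chain lengths, which is an unlikely coincidence.

The supported conclusion is that side-chain size chiefly governs backbone stiffness in these two families. Persistence length rises from about 0.4 nm to about 2 nm, linearly with the squared number of side-chain atoms, as expected from steric crowding. Replacing methylene groups with ether oxygens has no resolvable additional effect in o-xylene over this range. The conclusion need not extend to charged, branched or strongly associating side chains.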